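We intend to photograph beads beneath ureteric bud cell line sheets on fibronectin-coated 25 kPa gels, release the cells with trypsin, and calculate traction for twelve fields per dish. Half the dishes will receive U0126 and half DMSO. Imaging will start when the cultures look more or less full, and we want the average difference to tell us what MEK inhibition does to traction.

A dish average is built from fields, and a nearly full dish can contain both closed fields and fields at about 80% coverage. Call control traction in closed sheets c. In this system, expect nearly 3c at 80%. U0126-treated cells give about the same value, t, in both states, and t lies between the two control values.

The drug effect is therefore about t − 3c at 80%, which is negative, and t − c at 100%, which is positive.

Now let a fraction w of the fields in each group be at 80%. The average effect becomes

w(t − 3c) + (1 − w)(t − c) = t − c(1 + 2w).

If t were 2c, an even mixture would give zero. Thus the choice of fields can produce an increase, a decrease or nothing, even with perfectly matched groups.

Removing w means estimating the two effects separately. Seed two densities and measure DMSO and U0126 at both coverages on one day, after equal culture and exposure times. Plot the four absolute means to show which group changes, and report two differences in place of the overall average.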